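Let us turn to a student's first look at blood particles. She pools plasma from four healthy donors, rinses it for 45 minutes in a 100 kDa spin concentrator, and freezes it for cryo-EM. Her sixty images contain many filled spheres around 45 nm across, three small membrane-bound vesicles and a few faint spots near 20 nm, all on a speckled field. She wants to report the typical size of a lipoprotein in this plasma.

Each of her images forms as electrons cross the whole ice layer, so everything at every depth lands in one picture. You can estimate the overlapping molecules as number concentration × particle footprint × ice thickness. For undiluted plasma in 100 nm ice, that gives about fourteen albumins per LDL.

Did rinsing fix this? It removed only some albumin, and the membrane held back fibrinogen and antibodies. Those proteins make the speckle. Large VLDL shows through it, while the far more numerous LDL mostly fades, so her average would be too high.

Her grids are nevertheless good. She should report the filled 30–80 nm spheres as VLDL, note the occasional vesicles, and call the faint spots putative LDL. To size LDL, she should try isolating it by density ultracentrifugation, or turn to NMR. A 35 nm size exclusion column would sharpen her view of VLDL and vesicles, but it takes away LDL along with the protein.

How much is she missing? We have only qualitative evidence. She can investigate by adding equal doses of pure LDL to buffer and to her sample, then comparing what she sees.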